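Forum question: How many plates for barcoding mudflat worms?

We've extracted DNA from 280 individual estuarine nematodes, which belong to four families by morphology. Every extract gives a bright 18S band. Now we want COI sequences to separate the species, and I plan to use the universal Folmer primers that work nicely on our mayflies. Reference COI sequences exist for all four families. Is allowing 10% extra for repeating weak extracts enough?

Best answer: Probably not. Those primers often fit nematodes poorly, so even excellent extracts can fail repeatedly.

Instead of trying another highly degenerate universal pair, align each family separately. Design one pair per family around the same informative stretch of roughly 200 bases, with little degeneracy and well-matched 3′ ends. Pool them, starting at 0.2 µM each, and sequence the products.

The benefit for your worms is untested, so compare both approaches on a few from every family, and confirm that the fragment separates species before ordering plates.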